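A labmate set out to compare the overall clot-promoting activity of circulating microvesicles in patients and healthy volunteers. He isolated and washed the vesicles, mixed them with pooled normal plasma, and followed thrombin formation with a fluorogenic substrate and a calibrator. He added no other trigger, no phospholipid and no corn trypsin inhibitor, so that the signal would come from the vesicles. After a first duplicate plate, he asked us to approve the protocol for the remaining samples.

Both omissions are right, but the protocol also needs to block the plasma's tissue factor pathway inhibitor (TFPI). Vesicles are a weak trigger, and TFPI damps them so much that many healthy samples give late, poorly repeatable curves that do not finish. Endogenous thrombin potential then cannot be calculated, and peaks are overestimated for lack of the alpha-2-macroglobulin correction. Excluding those samples would remove the bottom of the range. He should proceed as follows.

1. Draw the pool into low-contact-activation citrate tubes, such as Sarstedt Monovette 0.106 M, discarding the first tube. Without corn trypsin inhibitor, activation from the tube can raise the blank. The evidence on tubes is less direct than that on TFPI, so test any substitute.
2. Spin at 2,000 g for 15 minutes at room temperature, pool, spin again and freeze aliquots at −80°C.
3. Incubate thawed plasma with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C. Start at 100 µg/mL and titrate against weak samples and blanks. This step matters most.
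4. Combine 70 µL treated plasma, 10 µL vesicles and 20 µL Tris-buffered saline with 0.5% albumin. Use identically treated plasma in calibrator wells. Keep omitting corn trypsin inhibitor, which suppresses the vesicles' contact signal, and phospholipid, which hides group differences.
5. Warm for 10 minutes, add calcium and substrate, and record for 90 minutes.
6. Accept the batch only if treated blanks stay flat and healthy-donor curves return to baseline. Aim for duplicate variation of roughly 5 to 10% in peak and lag time.
7. Compare groups by peak, which tends to separate them better than thrombin potential.

The result describes isolated vesicles with a natural brake removed. It cannot describe TFPI regulation or a patient's own plasma, and it is not validated for predicting an individual's thrombosis.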